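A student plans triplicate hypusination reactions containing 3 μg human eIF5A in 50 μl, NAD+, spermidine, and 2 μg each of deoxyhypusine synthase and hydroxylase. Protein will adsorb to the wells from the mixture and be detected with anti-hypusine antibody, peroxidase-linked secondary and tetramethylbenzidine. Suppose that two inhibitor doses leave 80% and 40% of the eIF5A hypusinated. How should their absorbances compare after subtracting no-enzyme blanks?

A well binds roughly a few hundred nanograms of protein, so the 7 μg supplied will saturate its surface. This would erase the difference only if hypusinated eIF5A preferentially filled the available space. However, one small modification should barely affect adsorption, and every well contains the same protein mixture. Each therefore captures a similar amount of eIF5A, with the hypusinated fraction preserved. Colour development can plateau separately, but this is routinely controlled through antibody dilution and stopping the reaction within its linear range.

The 80% sample should therefore give about twice the blank-subtracted absorbance of the 40% sample, for example roughly 0.8 versus 0.4 if fully hypusinated eIF5A reads 1.0.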